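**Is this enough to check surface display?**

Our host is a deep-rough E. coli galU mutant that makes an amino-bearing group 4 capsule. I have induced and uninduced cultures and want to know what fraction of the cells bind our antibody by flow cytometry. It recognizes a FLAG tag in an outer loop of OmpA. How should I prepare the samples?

**Best answer**

Most people would wash the cells and stain them live, and that is right here. Strains like yours call for dilute formalin before washing when the capsule itself is being measured, because the loose polymer probably comes off during handling. Your tag is part of an integral outer membrane protein, so washing will not remove it. Stain on ice, wash, add fluorescent secondary antibody, wash again and acquire. Set the gate with an untagged host treated identically, then compare the percentages of positive cells in your two cultures.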